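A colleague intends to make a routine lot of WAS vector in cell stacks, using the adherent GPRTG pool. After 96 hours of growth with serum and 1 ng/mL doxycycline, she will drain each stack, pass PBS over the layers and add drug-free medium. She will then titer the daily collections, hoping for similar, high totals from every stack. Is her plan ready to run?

The plan needs one change, which is to remove the PBS rinse. Although it is meant to keep residual doxycycline from delaying production, these cells switch on with medium changes alone. Rinsing them in stacks lowers the cumulative infectious yield and makes it less reproducible, working against both of her aims. The mechanism remains uncertain, but the remedy does not depend on knowing it. She should drain, refill straight away with drug-free medium and change it daily, discarding the 24-hour collection and keeping those from 48 hours onward. Approve the plan with the rinse deleted.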